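Dear student,

The stain SiR-actin is meant to reveal the scaffolding that shapes a living cell. In HeLa cells, however, even low doses can make the membrane bulge, probably because the stain grips and stabilises the filaments. Division may still run on time.

Similarly, a pipette that fills a cell with a light-sensitive calcium cage lets you release calcium and time its spread. It can also slow that spread, probably because fresh cage keeps arriving and catching calcium. Both tools change what they report.

Now for your plan.

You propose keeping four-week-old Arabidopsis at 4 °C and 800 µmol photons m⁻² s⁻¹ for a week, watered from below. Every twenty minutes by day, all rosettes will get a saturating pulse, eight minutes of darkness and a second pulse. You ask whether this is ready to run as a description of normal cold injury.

No plant escapes your probe, and a probe that acts on working machinery shifts everyone's baseline unseen. Your flashes reach the photosystems as the stain reaches actin, and keep coming like the cage. They could depress photosynthetic efficiency, and you would blame the cold.

Please revise it. Pulsing chilled Arabidopsis more often than hourly reportedly causes substantial inhibition despite the trivial extra light, though the threshold and mechanism are unknown. Begin at 60 minutes, and cut the darkness to two, because longer spells can also cause stress. Compare daily Fv/Fm with plants measured only before dawn, and space the readings further if your pulsed plants slip behind.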